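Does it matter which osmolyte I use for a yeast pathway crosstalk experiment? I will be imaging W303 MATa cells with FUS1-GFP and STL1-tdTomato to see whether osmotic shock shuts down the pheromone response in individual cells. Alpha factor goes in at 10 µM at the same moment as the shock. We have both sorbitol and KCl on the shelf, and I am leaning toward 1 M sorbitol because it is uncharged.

It matters, and I would pick KCl. Although sorbitol alone is well tolerated, with that pheromone dose you could lose about a third of your cells in two hours, against something like one in twenty with 0.75 M KCl. Dead cells stop producing GFP and can look red, which imitates exactly the shutdown you are looking for. The reason for the difference is unknown and the evidence covers few conditions, so check your own strain.

Combine equal volumes of log-phase culture and normal-strength synthetic complete medium containing 1.5 M KCl and 20 µM alpha factor. Include untreated and single-stimulus tubes, plus a reporter-free strain. At the start, two hours and the end, count several hundred cells in 0.01% methylene blue. Blue divided by total is your dead fraction. If it is high, let those controls tell you which dose to cut.

Remove dead cells from the analysis without relying on either reporter, and state the fraction removed. Keep imaging for about three hours, because a delayed mating response can look suppressed early on.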